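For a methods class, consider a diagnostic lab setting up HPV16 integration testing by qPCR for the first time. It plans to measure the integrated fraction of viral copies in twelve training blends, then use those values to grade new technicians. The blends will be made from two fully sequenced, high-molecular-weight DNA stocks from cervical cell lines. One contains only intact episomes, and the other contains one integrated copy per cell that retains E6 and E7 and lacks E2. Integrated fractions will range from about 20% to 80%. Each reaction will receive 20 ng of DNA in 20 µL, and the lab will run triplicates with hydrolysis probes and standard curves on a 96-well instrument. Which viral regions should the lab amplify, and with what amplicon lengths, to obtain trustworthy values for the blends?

What distinguishes the two stocks? Both carry E6, but only the episomes carry E2, so my starting estimate of the integrated fraction is one minus the E2/E6 ratio.

Could integrated virus retain E2, or appear in tandem arrays, and masquerade as episome? In patient samples it could, but here the single integrated copy is known to lack E2. Could a variant under a primer mimic E2 loss? Both stocks are sequenced, so I can choose sites that match exactly.

Could broken DNA make a longer E2 target look deleted? That matters in fixed tissue, but these stocks are of high molecular weight, so ordinary short amplicons will do and their lengths need not be identical.

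Is there enough template? At about 6.6 pg per diploid cell, 20,000 pg divided by 6.6 gives roughly 3,000 cell equivalents. Even allowing for aneuploidy and blending, I expect little sampling noise.

What else could shift the ratio? Unequal assay efficiencies could, but the standard curves address that. Supercoiled episomes might amplify less readily in the first cycles than chromosomal DNA, which would inflate the integrated fraction. Pure episomal DNA would not reveal this, since both targets would lag together.

Will the low blends be precise enough for grading? At 20% integration the ratio is 0.80. A 0.1-cycle error multiplies it by about 1.07, and 0.80 × 1.07 is about 0.86, which reads as 14% integration.

I would therefore amplify the E2 hinge region and E6, each at about 80–120 bp, against one standard carrying both targets. I would linearize the blends and standard with an enzyme cutting outside both amplicons, and set grading tolerances from independent repeat runs. I am confident in these targets and expect averaged values within roughly five to ten percentage points, with the poorest precision near 20%.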